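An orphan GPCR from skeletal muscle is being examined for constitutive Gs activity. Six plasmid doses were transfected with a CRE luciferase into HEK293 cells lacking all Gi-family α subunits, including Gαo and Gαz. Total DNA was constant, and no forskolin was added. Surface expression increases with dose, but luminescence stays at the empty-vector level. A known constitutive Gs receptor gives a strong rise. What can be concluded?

Begin with what generates the light. Within the reporter's working range, a rough description is

L(d) = k[B + S(d) − I(d)],

where d is receptor dose, k converts cyclase activity to luminescence, B is background activity, and S and I are the receptor's Gs and Gi contributions at that background. Empty vector gives kB, so the fold response is

F(d) = 1 + [S(d) − I(d)]/B.

In general, F = 1 establishes only that S equals I. Where both pathways are available, they can grow together with dose and conceal each other, and separating them requires several forskolin levels and pathway blockade.

These cells have no Gi-family α subunits, however. Thus I(d) = 0 and

F(d) = 1 + S(d)/B.

The ordinary reading therefore holds. Omitting forskolin keeps B small, which favors detecting S, and the positive control shows that the Gs pathway works. Divide each reading by the matched vector mean and check for a rise with dose. Since there is none, report no detectable constitutive Gs activity in these cells. The conclusion does not cover other G proteins or responses to a ligand.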